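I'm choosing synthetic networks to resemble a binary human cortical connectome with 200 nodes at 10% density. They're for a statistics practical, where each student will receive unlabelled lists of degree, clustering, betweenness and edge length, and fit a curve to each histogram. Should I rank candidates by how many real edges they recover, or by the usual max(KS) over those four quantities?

Best answer: Choosing networks by pooled statistics can mislead when someone later relies on where things are, because pooling discards location. In connectomes, max(KS) reacts less to misplaced long edges than to misplaced short ones, although the long ones move hubs more. A good scorer can therefore have the wrong anatomy.

Your students, however, will see only four unlabelled distributions. A hub contributes the same value to a histogram wherever it lies, and agreement between distributions is exactly what max(KS) measures. Edge recovery would reward something the exercise never uses. Rank by max(KS), and take as many of the lowest-scoring networks as your class needs.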